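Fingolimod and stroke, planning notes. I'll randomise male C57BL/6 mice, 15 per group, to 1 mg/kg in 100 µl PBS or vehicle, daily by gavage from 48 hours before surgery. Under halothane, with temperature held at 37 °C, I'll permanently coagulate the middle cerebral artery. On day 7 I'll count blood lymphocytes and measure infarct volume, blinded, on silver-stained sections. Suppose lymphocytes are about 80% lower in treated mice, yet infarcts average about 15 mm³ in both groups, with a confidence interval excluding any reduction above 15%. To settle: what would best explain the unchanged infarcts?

I'll start with what happens to a dose in the mouse. It is absorbed over hours, phosphorylated and cleared slowly, while lymphocytes internalise their S1P1 receptors and stop leaving the lymph nodes. Could gavage deliver too little? That would require poor absorption, but fingolimod is well absorbed orally, and an 80% fall in lymphocytes shows that it has reached its target. Injection would be unlikely to deepen that much.

I also wonder whether the day 7 count reflects the state at surgery. Lymphopenia develops within hours of dosing, so 48 hours of pretreatment is ample, and daily doses maintain it. Stroke and handling can lower counts too, but the vehicle mice experience both. The treated mice should therefore be lymphopenic throughout the period that matters.

Next I follow a cortical neuron. Within minutes of coagulation, a cell in the core runs out of ATP, depolarises and loads with calcium. Its neighbours survive on collateral flow or die over the following hours. The artery never reopens, so there is little of the reperfusion injury in which T cells help to obstruct small vessels. By the time lymphocytes enter in numbers, days later, most of this small lesion is settled. Some effector cells escape sequestration and could still contribute, so I can't exclude every role for lymphocytes, but they would have to sustain nearly all of any lymphocyte-driven damage to hide a large benefit.

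My best explanation is that the drug worked as intended, but infarct size after permanent occlusion is set mainly by ischaemia and collateral supply, and depends little on the lymphocytes that fingolimod sequesters. I would read this as a real negative for this regimen and model, excluding a saving above about 2.3 mm³. It leaves open a benefit after transient occlusion, which is the comparison I would run next.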